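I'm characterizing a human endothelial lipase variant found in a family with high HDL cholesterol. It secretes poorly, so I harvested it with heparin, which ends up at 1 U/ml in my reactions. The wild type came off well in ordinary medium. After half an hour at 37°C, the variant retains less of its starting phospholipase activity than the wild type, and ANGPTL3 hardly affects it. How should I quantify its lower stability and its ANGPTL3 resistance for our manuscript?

Your harvest could explain both observations. That much heparin can cut the half-life of soluble wild-type enzyme from roughly 25 minutes to roughly 15, and it also prevents ANGPTL3 inhibition. Expressing results as a percentage of starting activity cannot correct a difference in decay rate. Above all, you need to compare the two proteins at equal heparin concentrations.

First, harvest both again in the same way. Try 0.1 U/ml for yield, then dilute to identical carryover, ideally no more than 0.008 U/ml, which should leave ANGPTL3 inhibition intact. Collect some without heparin to see whether even that trace changes stability. Keep everything chilled until you begin.

Next, divide each protein among four tubes containing buffer, ANGPTL3, 1 U/ml heparin, or both additions. Incubate at 37°C, because cooler conditions weaken ANGPTL3's action. Withdraw samples at 0, 5, 10, 20, 30 and 60 minutes, and measure blank-corrected linear rates at room temperature to limit further loss.

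Then plot ln(rate) against time, dropping points close to background. Divide ln(2) by the magnitude of the slope to get the half-life. If the line bends, interpolate when half the activity is gone. Assess heparin's effect within each harvest.

For ANGPTL3, use 1 − (rate with ANGPTL3 / rate without it), always pairing the same protein, time point and heparin level. Using a heparin-free denominator for a heparin tube would count extra decay as inhibition. Full blockade appears as two superimposed heparin curves.

Finally, spike heparin into an incubated buffer sample immediately before reading. A sudden decrease points to interference with the assay, while loss that builds only during warming points to inactivation.

The destabilizing effect rests on little evidence, and your variant may respond differently, so rely on your own curves. Attribute to the mutation only those differences that survive matching.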